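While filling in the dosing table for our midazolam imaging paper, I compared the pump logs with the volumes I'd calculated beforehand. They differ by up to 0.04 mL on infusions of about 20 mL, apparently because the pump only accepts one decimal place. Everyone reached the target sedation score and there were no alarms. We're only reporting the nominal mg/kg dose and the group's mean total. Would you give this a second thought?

No. A difference of 0.04 mL in 20 mL is 0.2%, which fits rounding to one decimal place and is pharmacologically negligible. Report the nominal mg/kg dose as planned, use the pump logs for the mean total, and carry on with the table.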